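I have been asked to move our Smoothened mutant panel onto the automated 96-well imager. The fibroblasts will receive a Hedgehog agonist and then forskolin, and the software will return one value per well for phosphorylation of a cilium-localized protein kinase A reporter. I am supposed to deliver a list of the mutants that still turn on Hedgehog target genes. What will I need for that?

Images alone won't give me that list. In SAG-treated fibroblasts with inducible Smoothened, W622A/R632A/R633A lowers the reporter signal yet leaves Gli1 uninduced, so I could score a silent mutant as a hit. A635S is impaired on both, so I can't predict the reporter from transcriptional failure either. Labs get differing results, and I need to see what our cells do. I'll run sister plates for Gli1 mRNA, with and without agonist, and put null and wild-type wells on both sets. Gli1 will decide the list, and suppression gets its own column.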